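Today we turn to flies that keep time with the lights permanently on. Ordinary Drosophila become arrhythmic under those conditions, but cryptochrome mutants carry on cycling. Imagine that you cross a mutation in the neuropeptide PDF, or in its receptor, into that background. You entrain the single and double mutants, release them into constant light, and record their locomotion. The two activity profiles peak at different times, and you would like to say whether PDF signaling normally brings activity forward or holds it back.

Your answer may depend on your lamp. These animals still have eyes, and once PDF signaling is gone, brightness strongly affects their phase, for reasons that remain unsettled. Peptide mutants can look hours late in dim light and hours early in bright light. In receptor mutants, the delay can simply vanish. Meanwhile your cry controls hardly budge, so nothing warns you.

Above all, then, vary the brightness. Put about thirty flies of each genotype at each of roughly 30, 300 and 1,000 lux, measured where the tubes sit. Match temperature and entrainment. Note the lamp type and, if you can, the irradiance, since lux compares poorly across spectra.

Record for nine days, but fit a cosine to each fly's second day and take its peak. Why so early? The double mutants lose their rhythm after four or five cycles. Report period and rhythmicity for every group, too. Over half may score arrhythmic across days three to nine, and their periods run about two hours short, so even day two contains drift.

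Next, take circular means and subtract control from mutant at each intensity. Add twelve, reduce modulo twenty-four, and subtract twelve. Bootstrap the flies to ask whether that difference changes with brightness. If it jumps by nearly twelve hours, its direction is ambiguous, so fill in intermediate levels.

Then do it all again, because runs can disagree by two or three hours. You may say "advance" or "delay" in general only when the sign survives every intensity. If you tested just one, name it and say that another could erase or reverse the effect.

Finally, behavior need not follow the clock protein. Before claiming a clock shift, examine PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and the CRY-positive dorsal lateral neurons. And darkness offers no escape, because these double mutants are mostly arrhythmic there.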